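When part of a model is held too rigidly, its error surfaces in the parts that can move.

Simulators fitting free energy curves sometimes set the noise equal to sampling error alone. With no allowance for imperfections in the model, the fit shortens its smoothness scale, and the curve chases meaningless bumps.

Pollution analysts who exclude gas combustion from their source list can overestimate garbage burning while still matching the measurements. The remaining sources probably have to account for chemicals that gas emitted.

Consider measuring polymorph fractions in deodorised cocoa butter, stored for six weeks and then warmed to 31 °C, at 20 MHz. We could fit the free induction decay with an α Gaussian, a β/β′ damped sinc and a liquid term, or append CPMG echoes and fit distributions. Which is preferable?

The first option dictates one shape for a complex component, inviting similar compensation. The sinc corresponds to the fixed noise or source list, and α to the quantity that gives way. Unmatched β/β′ signal probably enters the Gaussian, so stable fat would look unstable.

Take the second option, since one function per phase can make undetectable α appear dominant in partly melted fat. Record 100 µs of decay before the echoes. Add flexibility within limits, fitting only non-negative amplitudes: α Gaussians at 11–13 µs, β/β′ sincs at 0.145–0.190 rad/µs plus 17–45 µs exponentials, semisolid at 50 µs–2 ms, and liquid up to 1.2 s. Treat the fractions as semi-quantitative, and confirm examples by diffraction.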